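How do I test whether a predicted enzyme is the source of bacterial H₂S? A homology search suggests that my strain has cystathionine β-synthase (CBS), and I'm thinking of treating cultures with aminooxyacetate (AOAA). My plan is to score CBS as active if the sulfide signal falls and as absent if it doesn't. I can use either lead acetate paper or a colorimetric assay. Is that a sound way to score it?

The H₂S you measure is a balance: what the cells produce, less what they consume and what is otherwise lost. An inhibitor can shift either side, so your scoring needs a third outcome, an increase.

This happens in Shewanella oneidensis MR-1. Its CBS homologs are annotated as cysteine synthases, and in aerobic LB at 30°C, 50 μM AOAA raises H₂S release. Deleting the cysteine synthase gene cysK raises it as well, an effect reversed by restoring the gene. The rise isn't established in other species or at other doses or growth conditions, so find the direction in your own strain.

1. Look up how your hit is annotated. CysK and CysM resemble CBS in sequence but normally combine sulfide with O-acetylserine to form cysteine.
2. Grow parallel cultures in your normal medium with and without AOAA. Begin at 50 μM.
3. Measure with lead acetate or methylene blue, keeping the signal short of saturation. Two fully blackened papers can conceal a real increase.
4. Divide by cell density and repeat. If the treated cultures are consistently higher, trust that result.
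5. To make sense of a rise, try deleting suspected sulfide consumers, cysK first, and measure wild-type, deletion and complemented strains together. If release goes up on deletion and comes back on complementation, the gene limits net release.

You may wonder why Shewanella behaves this way. AOAA inhibits many pyridoxal phosphate enzymes, and CysK uses that cofactor, so the likely explanation is that sulfide consumption is blocked while release from cysteine continues. It could instead be that production increases, for instance if more cysteine is left available for breakdown. You don't need to settle this to proceed, because under both explanations the AOAA response is a net effect that cannot name an enzyme.

Score the experiment as up, down or unchanged, and base any claim about a gene on the strain comparisons.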